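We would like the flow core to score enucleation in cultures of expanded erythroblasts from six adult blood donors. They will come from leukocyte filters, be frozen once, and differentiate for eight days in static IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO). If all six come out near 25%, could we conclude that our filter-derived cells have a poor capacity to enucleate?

We can run those samples. Bear in mind that they share a culture recipe as well as a source. When two things are common to every sample, a uniform result can't tell you which is responsible, however small the error bars.

Your cell source would take the blame, yet 20–30% is what ordinary adult erythroblasts give in IMDM on day 8. You might abandon a perfectly good supply.

The base medium can itself hold back terminal differentiation, and adding 10% plasma doesn't overcome this. In human plasma-like medium (HPLM), expect over 50% and greater cell numbers. The evidence is limited to one laboratory, and the active components are unknown. Please send paired cultures from at least three donors, in IMDM and HPLM, with matched supplements, density and feeding. HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO is sufficient, so use those additions in both. Capable cells should do better in HPLM. Without that pairing, report 25% as specific to IMDM on day 8, and name the base as a likely limitation.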